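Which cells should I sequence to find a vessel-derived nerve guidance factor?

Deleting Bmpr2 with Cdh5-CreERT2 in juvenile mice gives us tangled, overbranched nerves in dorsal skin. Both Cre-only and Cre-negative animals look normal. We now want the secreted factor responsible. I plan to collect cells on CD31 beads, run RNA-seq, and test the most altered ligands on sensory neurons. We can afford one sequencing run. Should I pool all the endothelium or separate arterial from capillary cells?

Best answer: Sort on a Cre reporter and keep everything it labels, because CD31 beads may throw away the cells responsible. Your driver also recombines perineurial cells, which wrap skin nerve bundles and express modest amounts of VE-cadherin. Receptor loss in them can change branching, and your controls cannot exclude this. Endothelial sequencing would probably yield plausible ligands even if vessels had nothing to do with your phenotype.

Before spending the run, induce a sensitive reporter on your usual schedule, as labeling may vary with age and dose. In thick sections stained for CD31 and neurofilament, step through individual confocal planes of large bundles. Perineurium appears as a labeled sleeve without CD31, surrounding axons and S100β-positive Schwann cells. Fine terminals usually lack it, and in projections it can pass for a vessel.

Then sequence single reporter-positive cells from mutants and controls. Expect perineurium to be a sizable minority, positive for Krt19, Slc2a1, Itgb4 and Perp and negative for Pecam1. Don't call it an endothelial progenitor on the strength of pseudotime. Check Bmpr2 expression there and in any Schwann or mural cells, and test deletion with an assay for the floxed exon. If only endothelium loses expression, resume your ligand search.

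Otherwise, locate the requirement before screening factors. Delete Bmpr2 with Krt19-CreERT, which spares skin vessels but labels perineurium sparsely. Score branches per reporter-positive nerve structure, using reporter-carrying controls at the same hair cycle stage. Confirm that follicles, which are also targeted, look and cycle normally. If the phenotype recurs, investigate the sheath, including its matrix genes. If it does not, sparse deletion remains an explanation, so crediting vessels still takes a driver shown to spare perineurium.

Support for sheath effects on branching is limited to one receptor, Alk1, so yours needs its own test. Meanwhile, describe the requirement as lying in Cdh5-expressing cells, including endothelium and perineurium.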